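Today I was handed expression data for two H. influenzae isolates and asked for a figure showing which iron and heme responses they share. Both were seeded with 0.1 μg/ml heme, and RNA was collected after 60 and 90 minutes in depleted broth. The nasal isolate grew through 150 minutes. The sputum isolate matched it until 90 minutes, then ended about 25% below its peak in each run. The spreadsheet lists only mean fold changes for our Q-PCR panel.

The figure depends on whether a missing response is really missing. It is tempting to accept the means because both isolates were growing at harvest. Yet the sputum isolate's later decline suggests that it was already short of heme, and RNA from such cells can be erratic even at maximum counts. I could end up drawing failed measurements as biological differences. Retreating to 60 minutes is no guarantee, since the onset and size of this problem are not well established.

So the seed has to be fixed before I draw anything.

1. I will grow both isolates for two hours at 37°C in brain heart infusion plus 10 μg/ml NAD, over a heme range including 0.1 and 2 μg/ml. I expect the sputum isolate to need about 2, but must test that.
2. After one wash in phosphate-buffered saline with 0.1% gelatin, I will inoculate about 2 × 10⁷ CFU/ml into broth containing NAD and 150 μM deferoxamine, leaving out heme.
3. I will take viable counts at 30-minute intervals to 150 minutes. Any repeatable drop makes the earlier RNA suspect.
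4. At both harvest times, I will check whether independent cultures agree in total RNA and target transcript yields. The spreadsheet's averages hide exactly this.
5. I need hitA, tbp1 and hxuC to climb at least severalfold and come down when iron and heme return, while ompP2 holds steady. Fold change is 2^(−ΔΔCt), with ΔCt as target minus gyrA and ΔΔCt as depleted minus replete.
6. I will select the lowest concentration at which both isolates stay viable, give reproducible RNA and regulate clearly.

Then I will rerun the panel on both from that shared seed condition. Enriching only the sputum isolate's seed would confound strain with treatment, because milder starvation may trigger fewer secondary responses. The figure will come from the new data.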